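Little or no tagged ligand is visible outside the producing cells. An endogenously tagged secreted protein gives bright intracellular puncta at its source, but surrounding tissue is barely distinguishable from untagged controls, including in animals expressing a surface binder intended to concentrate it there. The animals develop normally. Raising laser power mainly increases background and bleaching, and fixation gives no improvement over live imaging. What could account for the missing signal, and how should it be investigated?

Most likely the protein is secreted normally but is too dilute to see above autofluorescence. Vesicles concentrate it, whereas outside it spreads and is cleared. Normal development suggests that enough gets out, provided the animals are homozygous and the null has a phenotype.

The binder's failure raises a second possibility, that the tag is cleaved off during processing, leaving fluorescence in the source while untagged ligand does the work. Check whether a propeptide or furin site separates the tag from the mature protein, and move the tag if so. Third, the binder may not reach the surface or recognise your tag (common GFP nanobodies don't bind mNeonGreen), or may carry ligand into acidic endosomes that quench it. Even with a compatible tag, a nanobody can capture one ligand and miss another, for unclear reasons, so an empty trap and normal development don't show that the protein stays at its source. Finally, a slowly maturing fluorophore may still be dark when the ligand is cleared, which antibody detection would bypass.

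I'd first test the binder with a secreted version of the same fluorescent protein, or apply purified protein to dissected tissue. No surface labelling means the binder needs fixing, but labelling doesn't prove that it captures your fusion. In parallel, run an anti-tag western blot, after immunoprecipitation if necessary. A band at the mature fusion's size argues against cleavage, while mostly free tag supports it, although lysosomal breakdown produces that too.

If both pass, stain for the extracellular pool, provided the tissue is accessible. Incubate it live with anti-tag antibody for 30 to 60 minutes on ice, then wash, fix and detect without detergent. This amplifies surface signal and excludes the bright puncta. Use a polyclonal so that the binder doesn't mask the epitope, and process untagged controls alongside. If the trap stays empty and you know the receptor, try expressing its ligand-binding isoform in nearby tissue instead, since that capture shouldn't depend on the tag. Look for accumulation only when the receptor is present, and check that the tissue stays normal, because an intact receptor may signal.

For live imaging, use modest power, longer exposures and 2 by 2 binning, then average intensity profiles from 10 to 20 animals aligned on the source. Acute inhibition of endocytosis can also build up surface ligand. If it remains invisible, add tandem epitope tags or measure range through a downstream reporter, since a ligand can be active well below your detection limit.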